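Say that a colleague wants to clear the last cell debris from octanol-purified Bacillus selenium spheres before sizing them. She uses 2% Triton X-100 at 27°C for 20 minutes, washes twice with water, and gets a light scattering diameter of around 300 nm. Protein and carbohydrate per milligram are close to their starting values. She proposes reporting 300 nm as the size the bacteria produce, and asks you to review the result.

The reading describes the washed suspension, and does not yet establish the original size. Triton can aggregate these particles while leaving protein and carbohydrate largely in place. Indeed, it can clump them more than boiling 10% SDS, despite removing less cap. Her assays would also miss any lipid loss.

Switching to SDS would not settle the matter. Outcomes vary among laboratories, even with an identical strain, between no significant diameter shift and successive increases as cap is stripped. That variation remains unexplained.

She should check a fresh batch, reserving some untreated and giving water-only, Triton and boiling SDS portions the same rinses. Each needs diameter, polydispersity and zeta potential measured in water, plus several electron micrographs to distinguish large spheres from clusters and debris. For composition, she should spin separate aliquots at 16,000 g for 20 minutes, resuspend in water, and assay lipid as well as protein and carbohydrate.

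If water washing alone raises the diameter, she should first adjust pelleting and resuspension. If a detergent raises it further, she should modify or drop that step, and report the size from a preparation that adds no aggregates.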